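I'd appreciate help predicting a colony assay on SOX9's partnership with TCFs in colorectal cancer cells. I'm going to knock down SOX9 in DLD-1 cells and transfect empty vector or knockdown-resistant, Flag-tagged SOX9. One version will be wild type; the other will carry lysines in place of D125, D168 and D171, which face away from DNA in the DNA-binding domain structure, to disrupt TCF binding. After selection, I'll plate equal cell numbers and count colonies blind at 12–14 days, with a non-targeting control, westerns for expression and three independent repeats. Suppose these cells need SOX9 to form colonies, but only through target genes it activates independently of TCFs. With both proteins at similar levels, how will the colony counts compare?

The prediction depends on whether the lysines do anything besides disrupting TCF binding. Three aspartate-to-lysine changes add six units of positive charge to a small domain, which could alter folding, DNA selectivity or nuclear import, and equal western signals would not exclude that. To change the answer, though, they would have to push target activation below what colony formation needs. These residues face away from DNA, lysine is generally well tolerated on a helical surface, and the basic import signals remain intact. A large loss is therefore possible but not the likeliest outcome, particularly with transfected protein in ample supply.

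The expression and selection steps also do more than restore SOX9. Excess SOX9 can restrain growth and Wnt signalling, while selection favours cells with tolerable levels. This could make rescue incomplete, but with matched expression, the same Flag tag and the same selection, it should affect both constructs broadly alike. Replating equal viable numbers removes most of the difference in transfection efficiency.

On your supposition, I expect few colonies from knockdown plus empty vector, and similar rescue by wild-type and mutant SOX9, towards the non-targeting control count. Losing TCF binding should cost the mutant little, because the genes these cells need do not depend on it. If the mutant unexpectedly fails to rescue, check that it activates a TCF-independent SOX9 reporter or target gene before attributing the failure to the partnership.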